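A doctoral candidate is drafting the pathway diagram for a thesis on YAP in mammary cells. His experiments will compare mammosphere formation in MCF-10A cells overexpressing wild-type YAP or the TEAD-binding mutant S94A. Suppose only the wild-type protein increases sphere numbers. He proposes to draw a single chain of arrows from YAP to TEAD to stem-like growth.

**What would a quickly drawn diagram get wrong?** It would show TEAD as required for a response that grows when TEAD is depleted. In MCF-10A cells overexpressing wild-type YAP, TEAD knockdown increases mammospheres and IL6, although S94A induces neither. The mutant also associates less with serum response factor, so its failure establishes only that the altered region matters.

**What should he do before drawing the arrow?** He should count spheres from wild-type YAP cells given control shRNA or shRNA against TEAD1, TEAD3 and TEAD4, with the same pair in cells lacking added YAP. He should also verify that CYR61 and ANKRD1 expression drops.

**Is that certain to settle the model?** He can rely on this knockdown to lower TEAD activity in MCF-10A, and on the cells without added YAP to show baseline shifts. It cannot prove that TEAD plays no part, since YAP might act through what remains. The diagram needs no such proof, however. If YAP still induces spheres, he should connect YAP to growth and omit TEAD as a required step.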